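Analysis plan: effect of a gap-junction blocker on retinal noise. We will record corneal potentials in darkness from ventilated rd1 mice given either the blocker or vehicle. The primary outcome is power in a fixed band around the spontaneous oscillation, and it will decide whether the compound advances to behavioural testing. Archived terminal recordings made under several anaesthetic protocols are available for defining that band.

Only archived ketamine/xylazine sessions without additional sedatives or anaesthetics will define the band, and both treatment arms will receive that regimen. Urethane sessions will be excluded despite their cleaner peaks. That drug shifts the rhythm to about 7-8 Hz and narrows it by roughly 4 Hz. A band drawn around it would miss most of the 10-15 Hz activity present under ketamine/xylazine, and an effective compound could appear useless. Paralysed, ventilated sessions remain eligible because those procedures do not produce the shift.

We will average spectra from clean five-second epochs and fit log power with an aperiodic component plus Gaussians. The band will be centred on the median peak frequency across animals. Its width will be the median of 2.355 standard deviations, enlarged to cover the spread of centres. We anticipate at least 5 Hz and will lock the limits before unblinding.

Support for the anaesthetic effect is limited, so we will inspect archived peaks separately by drug. The band will be remeasured before any use in awake animals.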